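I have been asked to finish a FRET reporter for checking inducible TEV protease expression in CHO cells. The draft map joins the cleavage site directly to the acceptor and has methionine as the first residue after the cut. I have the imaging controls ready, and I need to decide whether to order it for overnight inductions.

I shouldn't count on overnight being enough. Beside a folded acceptor, even the canonical site may remain mostly intact, and methionine at P1′ could then almost stop cleavage, although purified enzyme tolerates it. I'll restore glycine and follow the site with about ten residues of charged spacer, including FLAG, which should improve cutting and preserve the released acceptor. Support for this outside HeLa cells is lacking, so I'll check that corrected FRET efficiency at modest induction, divided by that in protease-free cells, approaches zero.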